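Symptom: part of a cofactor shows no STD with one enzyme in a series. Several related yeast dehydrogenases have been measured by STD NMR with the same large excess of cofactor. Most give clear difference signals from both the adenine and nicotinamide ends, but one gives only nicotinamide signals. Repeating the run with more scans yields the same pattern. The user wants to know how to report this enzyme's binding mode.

Overlay each enzyme's unfiltered off-resonance spectrum on free cofactor recorded in the same buffer, field and temperature. Binding exchange can broaden contacting protons until their STD is undetectable, despite excess ligand, so a normalized map may omit a key contact. If the adenine signals broaden severely and selectively with enzyme, label them "probably involved, STD unmeasurable." Replace that enzyme's percentages with a drawing showing both the broadened and the saturated protons. Adding more cofactor should sharpen the affected lines. Report "no contact detected" only if the adenine signals remain sharp.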